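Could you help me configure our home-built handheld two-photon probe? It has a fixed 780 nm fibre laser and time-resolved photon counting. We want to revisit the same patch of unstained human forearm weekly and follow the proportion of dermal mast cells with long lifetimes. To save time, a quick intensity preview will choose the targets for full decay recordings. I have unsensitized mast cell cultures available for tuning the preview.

Brightness and lifetime are linked in these cells, so your preview may influence the proportion you measure. In living dermis at 760 nm, short-lifetime presumed mast cells give about 2.5 times the signal of long-lifetime ones, opposite to the order in unsensitized cultures. That isn't established for your wavelength or probe, so tune on skin and find out.

At a power verified as safe for your probe, record whole pilot fields near capillary loops. Inspect granular objects about 10 µm wide, including faint ones in gaps in the collagen signal. Fit two exponentials and sort by amplitude-weighted mean lifetime, trying under 800 ps and over 1,000 ps against your own histogram. Compare binned counts at equal depth and power, and see whether the weaker group trails down to background or would barely trigger the preview.

If so, try more binning or a lower trigger. Neither is a proven rescue, and elastin or other cells can slip in, so check each newcomer's morphology and lifetime and report any dependence on settings. Keep the quick preview unchanged only if the faintest cells clear both limits easily.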